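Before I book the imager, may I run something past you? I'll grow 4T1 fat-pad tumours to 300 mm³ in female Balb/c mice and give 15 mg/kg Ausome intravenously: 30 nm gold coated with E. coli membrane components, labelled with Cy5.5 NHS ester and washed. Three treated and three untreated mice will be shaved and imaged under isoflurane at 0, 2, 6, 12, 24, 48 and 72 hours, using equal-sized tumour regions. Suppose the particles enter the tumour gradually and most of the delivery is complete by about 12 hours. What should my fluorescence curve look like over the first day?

The NHS ester attaches Cy5.5 to coat amines through stable amide bonds, so fluorescence follows the coated particles. Could the dye part company with the gold? You have washed out free dye, and coat degradation mostly follows cellular uptake, with small fragments that escape tending to clear. That matters more at 48 to 72 hours and is unlikely to reshape the initial rise.

I would expect baseline before injection, a clear increase by 2 hours, partly from circulating particles, and more at 6. The curve should level off around 12 hours and be similar or slightly lower at 24, while untreated tumours stay at background. Your time points cover that nicely.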